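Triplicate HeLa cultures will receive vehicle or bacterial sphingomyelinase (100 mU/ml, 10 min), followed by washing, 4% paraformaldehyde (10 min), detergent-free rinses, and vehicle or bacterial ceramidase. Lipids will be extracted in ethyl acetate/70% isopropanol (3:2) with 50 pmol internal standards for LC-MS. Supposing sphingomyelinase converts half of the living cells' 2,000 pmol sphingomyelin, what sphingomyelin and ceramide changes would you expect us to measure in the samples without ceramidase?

Let's start with the bookkeeping. Each sphingomyelin hydrolysed gives one ceramide, so converting half of 2,000 pmol leaves 1,000 pmol sphingomyelin and adds 1,000 pmol ceramide. We then need to ask whether the handling preserves those amounts.

Could fixation hide or remove either lipid? Formaldehyde reacts readily with primary amines, which matters for sphingosine and phosphatidylethanolamine. Ceramide's nitrogen is an amide, however, and sphingomyelin has only an amide and a quaternary ammonium, so neither should be appreciably modified or crosslinked. Both stay in membranes through detergent-free rinses and remain extractable in organic solvent, with class-matched standards correcting for ordinary downstream losses.

Could hydrolysis continue after our ten minutes? Brief fixation needn't kill every enzyme molecule, and it can make membranes leaky, so residual sphingomyelinase might reach additional substrate. To change our answer substantially, it would have to digest several hundred more picomoles. We wash before fixing and rinse afterwards, removing nearly all the soluble enzyme, and the treatment has probably already consumed most of the readily accessible surface pool. Some extra conversion by bound enzyme is possible, but it is unlikely to dominate. Extracting a parallel dish just before fixation would reveal it.

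Could the living cells dispose of the new ceramide? Some will become sphingosine or be recycled, but trafficking and clearing such a large load generally takes tens of minutes to hours. Over ten minutes plus washing, we expect only a modest loss.

So, without ceramidase, we should measure sphingomyelin falling from about 2,000 to about 1,000 pmol, and ceramide rising by close to 1,000 pmol above vehicle, perhaps slightly less. The gain should largely mirror the sphingomyelin species lost, especially C16:0 and C24:1. If baseline ceramide were roughly 50–100 pmol, that would be about a ten- to twentyfold increase.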